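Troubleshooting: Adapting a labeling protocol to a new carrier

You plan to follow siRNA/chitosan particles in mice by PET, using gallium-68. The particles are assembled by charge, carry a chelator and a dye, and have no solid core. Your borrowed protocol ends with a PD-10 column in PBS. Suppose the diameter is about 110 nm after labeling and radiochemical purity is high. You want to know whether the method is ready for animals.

A quick approval would assign the injected material a size measured before cleanup, and a dose based on the stock would ignore dilution and losses. High purity corrects neither mistake, since it only shows that the metal is bound.

In one PEG-coated iron oxide system, siRNA/polycation complexes labeled with nonradioactive indium measure about 100 nm, yet elute from a PD-10 column in PBS with a second population on the micron scale. Passing them through a 0.22 µm filter removes it, with about 80% recovered across the membrane. This behavior is not established for gallium or for coreless particles, so check your formulation as follows.

1. Label a batch with nonradioactive gallium and divide it. Desalt one portion into PBS and leave the other in labeling buffer.

2. Measure both by dynamic light scattering, unfiltered, at the same concentration and elapsed time. Matching prevents an effect of dilution or waiting from being blamed on desalting.

3. Look for a large-particle peak. If only the desalted portion has one, your desalting step creates aggregates, whether through resin or buffer. If the final pool has none, desalting alone is adequate for size.

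4. If the pool contains large particles and its main population remains well below 220 nm, pass it through a sterile 0.22 µm membrane such as PVDF, and confirm the size afterward. Aggregates left in an injection can lodge in lung capillaries. Do not use this filter if the main population approaches the pore size, because it can remove much of your product.

5. Measure the concentration of the final liquid, for instance by dye fluorescence against a dilution series of your own particles.

6. Multiply dose per kilogram by body mass and divide by that concentration to obtain the injection volume.

Move to animals when the final preparation shows only small particles and an allowable volume carries enough gallium-68 for the scan.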